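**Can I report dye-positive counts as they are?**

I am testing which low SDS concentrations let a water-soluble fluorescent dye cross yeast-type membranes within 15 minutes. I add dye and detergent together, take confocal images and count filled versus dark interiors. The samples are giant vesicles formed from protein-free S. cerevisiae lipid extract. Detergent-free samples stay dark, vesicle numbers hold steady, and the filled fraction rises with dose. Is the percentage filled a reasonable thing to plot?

**Best answer:** Yes, plot 100 × (filled vesicles) / (all vesicles scored) against SDS concentration, with your detergent-free sample as the baseline.

Dye counts become misleading when they are used to estimate wounding in living yeast. Those cells appear to mend holes through a calcium-dependent response before much dye gets in, so most injured cells can stay dark unless the calcium is chelated. Your vesicles are made from protein-free extract. They contain yeast lipids but none of the repair machinery, so a chelator would have no cellular response to block. You are also asking whether dye crosses within a set time, which is exactly what a filled interior shows.

Carry on with the ordinary analysis. Measure interior brightness relative to the surrounding solution, apply one threshold to every sample, and keep the incubation time constant. Repeat with independent vesicle preparations to obtain error bars. Label the axis as the percentage of vesicles admitting dye within 15 minutes, and read the effective concentration range from that curve.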